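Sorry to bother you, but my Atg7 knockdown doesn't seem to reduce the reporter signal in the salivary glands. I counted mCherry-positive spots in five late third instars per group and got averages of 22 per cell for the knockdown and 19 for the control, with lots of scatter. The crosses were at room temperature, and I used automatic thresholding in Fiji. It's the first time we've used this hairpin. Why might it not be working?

My first suspect is weak knockdown, because Gal4 is less active at room temperature. However, 22 versus 19 in five scattered animals can't yet tell you that the hairpin has failed. I'd consider these causes in order:

1. Too much Atg7 remains, and a little goes a long way. Repeat at 29°C with matched controls, adding UAS-Dicer-2 if it's a long hairpin.
2. The spots may not reflect ongoing autophagy. mCherry persists in lysosomes, and overexpressed Atg8a can form aggregates when autophagy is blocked. If your reporter also has GFP, look for a loss of red-only spots.
3. Automatic thresholding adjusts to each image and can turn diffuse signal into spots. Reanalyse blind with one threshold and minimum size, provided acquisition settings matched.
4. Staging may be adding scatter. Glands change rapidly in late third instar, and their main autophagy burst comes about 12 to 14 hours after puparium formation. Collect white prepupae and age them, about ten per group.

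Reanalyse first, since it costs nothing. In the repeat, stain for Ref(2)P, run Atg7 qPCR on dissected glands, and include a proven Atg1 hairpin. Ref(2)P accumulation would mean the knockdown works and your counts are missing it. If only Atg1 has an effect and Atg7 transcript remains high, switch to an independent hairpin or an Atg7 mutant.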